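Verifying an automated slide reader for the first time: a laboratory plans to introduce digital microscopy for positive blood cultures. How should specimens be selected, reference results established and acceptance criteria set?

Compare the reader with blinded manual microscopy on the same slides, using criteria agreed beforehand. About 100 consecutive flagged bottles, one per patient episode, is a reasonable start for an approved system. Modified or off-label use needs fuller validation.

Cover every bottle type, and supplement to reach 10 to 20 examples of each major morphology, plus 20 negatives. Include yeasts, mixtures, sparse organisms and faint Gram-negative rods. Seeded bottles containing blood can fill gaps, but analyse them separately.

Have two experienced microscopists read independently, with a third resolving disagreements. Use culture to investigate discrepancies and confirm negatives, since it can recover organisms too sparse to see. Count each method's misses against culture by organism group, because yeasts in particular can escape manual smears too, and a shared miss looks like agreement. Scan before applying oil unless the manufacturer specifies otherwise.

Sensible targets are at least 95% agreement overall and 90% per morphology, with no unexplained wrong Gram reactions or missed yeasts. Report confidence intervals, because even 60 correct out of 60 only supports about 95% agreement. Set a scan failure limit, such as 5%, and rescan ten slides on three days with different operators, expecting at least 95% reproducibility. Check transmission to the laboratory information system too.

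If a category fails, check smear thickness and staining, then retest with new specimens or keep that category manual. At launch, have staff confirm every result, and examine flagged bottles manually whenever the reader finds nothing, subculturing even if both readings are negative.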